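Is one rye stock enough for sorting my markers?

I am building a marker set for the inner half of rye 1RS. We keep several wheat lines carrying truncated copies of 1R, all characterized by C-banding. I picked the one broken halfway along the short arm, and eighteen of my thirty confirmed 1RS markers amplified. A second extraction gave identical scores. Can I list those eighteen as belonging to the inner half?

Not yet. A truncated chromosome can carry a reattached distal fragment invisible to banding, and every extraction will contain it. Add at least two independent lines broken farther out, including one just past your boundary. List a marker as proximal only if your line and all those lines retain it. If a less deleted line lacks it, retest, then place it using the other lines. Several markers sharing that exception suggest a retained fragment. Check the breakpoint order against the marker patterns too, because cytological positions can put lines in the wrong order.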